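**Attributing a property to a marked group**

In the brown fat of a mouse kept in the cold, an antibody against F4/80 stains both macrophages, its customary target, and an expanding set of dendritic cells. The latter probably account for most division among stained cells, so macrophage proliferation is overstated. In general, a subgroup admitted by a shared marker can dominate a measurement made on the whole.

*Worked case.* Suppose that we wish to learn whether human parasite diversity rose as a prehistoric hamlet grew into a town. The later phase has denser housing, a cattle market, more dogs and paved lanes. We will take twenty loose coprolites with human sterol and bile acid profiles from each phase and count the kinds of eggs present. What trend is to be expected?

Again a single marker defines the group. The lipid profile corresponds to F4/80, dog droppings to dendritic cells, and egg diversity to division. Coprolites classed as human by lipids can yield abundant dog DNA, although the evidence is slight and the explanation, possibly shared food or faeces eating, is unproved. Just one scavenger's dropping could add several kinds of egg. With more dogs in the later phase, diversity might appear to rise even if human infections never changed.

Where dogs lived, lipid attribution is provisional until host DNA supports it. Test all forty specimens, including those without bone fragments. Extract about 0.25 g of interior, obtain 2–4 million shotgun reads, and check for short fragments and terminal C-to-T damage. Report dog reads (D), human reads (H) and D/(D+H). As no cutoff is validated, judge these against blanks, sediment and securely attributed coprolites. Classify dog-dominated specimens as possibly canine, and remove them before comparing phases.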